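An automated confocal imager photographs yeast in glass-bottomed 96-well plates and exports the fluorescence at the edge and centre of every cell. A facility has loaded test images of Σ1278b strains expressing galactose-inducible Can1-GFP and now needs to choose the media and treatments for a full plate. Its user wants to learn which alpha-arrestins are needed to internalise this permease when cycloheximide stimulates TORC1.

Once synthesis and delivery have stopped, surface Can1 follows a simple balance:

Change at the surface = recycling − Art1-mediated removal − Bul-mediated removal − other removal.

A deletion reveals its term only if competing removal is small and recycling does not cancel the loss. The plate design follows from this.

1. **Minimise other removal.** This matters most. Proline is tempting for its low TORC1 activity, but cycloheximide then internalises Can1 without Art1 or Bul1/2, even in ypt6Δ cells. Grow cells in pH 6.1 minimal medium with only 10 mM ammonium sulfate for nitrogen. TORC1 can still be stimulated further.
2. **Silence substrate-driven removal.** Arginine transport uncovers the Art1 site, and lysine and histidine might also. Exclude all three, and complement auxotrophies genetically.
3. **End fresh delivery.** Follow galactose induction with 3% glucose for one hour.
4. **Remove terms in turn.** Assign wells to wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells. Incubate for three hours with or without 50 µg/mL cycloheximide. Reserve separate wells for 5 mM arginine to show that Art1 works.
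5. **Measure the balance.** Fit concentric ellipses including and excluding the membrane, and calculate R = mean membrane intensity / mean internal intensity. Endocytosis pushes R below its untreated value. That fall should essentially vanish without Bul1/2 and persist without Art1.
6. **Verify the cause.** In parallel cultures, look for a rapamycin-sensitive Npr1 mobility shift, and blot at 30 minutes for faint, adaptor-dependent ubiquitin conjugates above Can1.

Wells that must contain proline need ammonium as their stimulus. It acts through Bul1/2, but recycling largely offsets the removal, so use ypt6Δ strains.

The extra term on proline is poorly documented and unexplained, so check it with triple-mutant wells in each medium. On ammonium, cycloheximide may also shrink the recycling term, so vacuolar signal cannot be assigned to TORC1 alone. Other backgrounds or transporters need pilots on both media, and Gap1 is unsuitable because ammonium itself removes it.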